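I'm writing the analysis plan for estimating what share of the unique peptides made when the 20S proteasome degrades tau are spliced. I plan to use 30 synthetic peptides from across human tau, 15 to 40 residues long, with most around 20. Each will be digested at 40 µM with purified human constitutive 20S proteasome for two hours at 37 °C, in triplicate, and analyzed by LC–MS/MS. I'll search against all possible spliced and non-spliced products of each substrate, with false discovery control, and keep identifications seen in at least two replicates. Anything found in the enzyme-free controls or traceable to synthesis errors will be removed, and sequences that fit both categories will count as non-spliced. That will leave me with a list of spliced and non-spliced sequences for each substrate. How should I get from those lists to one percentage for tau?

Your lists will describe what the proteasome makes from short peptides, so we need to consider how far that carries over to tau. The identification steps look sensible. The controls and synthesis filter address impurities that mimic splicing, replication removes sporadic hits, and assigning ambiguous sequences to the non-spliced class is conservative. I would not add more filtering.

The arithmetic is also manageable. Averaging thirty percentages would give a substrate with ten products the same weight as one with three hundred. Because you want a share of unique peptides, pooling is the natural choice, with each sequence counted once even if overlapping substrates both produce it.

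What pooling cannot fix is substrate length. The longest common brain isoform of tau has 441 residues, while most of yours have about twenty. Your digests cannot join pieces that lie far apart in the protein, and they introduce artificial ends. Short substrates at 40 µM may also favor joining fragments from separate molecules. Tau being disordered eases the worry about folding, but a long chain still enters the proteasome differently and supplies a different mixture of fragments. The different partners and mode of entry have to remain stated limitations, but the artificial ends leave a trace in your lists. What would they do to the count? A fragment that keeps a substrate end needs only one cut, whereas an interior fragment needs two. End fragments should therefore be abundant and could supply a disproportionate share of splice partners. Those splices would be correctly identified, yet intact tau, with just two ends, would have far less opportunity to make them. The risk is an inflated percentage.

I would therefore divide both the spliced and non-spliced lists into two classes before pooling. Anything containing its substrate's first or last residue, in either splice partner, is terminal, and the rest is internal. Your estimate for tau is the number of unique internal spliced sequences divided by all unique internal sequences. Show the terminal percentage beside it so readers can see how much the ends mattered. Since a 20-residue peptide has little interior, shift the panel toward your longer lengths if you have not yet ordered it.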